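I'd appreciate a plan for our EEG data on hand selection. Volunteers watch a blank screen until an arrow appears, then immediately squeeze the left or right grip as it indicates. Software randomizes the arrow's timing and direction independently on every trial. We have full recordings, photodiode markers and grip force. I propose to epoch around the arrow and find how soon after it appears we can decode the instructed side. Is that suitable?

Yes. Alignment exaggerates prediction when people act in their own time and epochs are cut backward from the action, because lingering states get selected by what they led to. Your software sets the time and side, and you are measuring activity after the arrow, so that selection is absent.

Use the photodiode markers to cut epochs from 200 milliseconds before the arrow to 800 milliseconds after it. Filter the continuous data causally beforehand, subtract the baseline, and reject artifacts without looking at labels. Train a linear classifier for instructed side at each time point, and score it on held-out blocks.

Build a threshold by repeatedly permuting directions within blocks and taking the 95th percentile of the maximum accuracy across time. Confirm that the baseline stays near chance, then report the first crossing after the arrow, with its spread across volunteers and the filter delay.

Call this the onset of detectable information about the instruction. The earliest part may reflect the arrow's appearance, with hand preparation contributing later.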